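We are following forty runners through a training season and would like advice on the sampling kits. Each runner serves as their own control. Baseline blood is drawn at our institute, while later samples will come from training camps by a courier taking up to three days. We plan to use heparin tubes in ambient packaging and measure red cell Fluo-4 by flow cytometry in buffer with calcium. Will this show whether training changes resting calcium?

As planned, transport could masquerade as a training effect. Only the later samples sit warm for days, losing ATP and becoming permeable to calcium, which pushes their signal upward.

1. Use fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes at every visit, chill promptly and transport at 4°C, protected from freezing. This matters most, because it preserves fuel and membranes. Plain citrate supplies no glucose or adenine.
2. Hold baseline tubes cold for a comparable period, and add identically treated blood from a healthy nonrunner to each shipment.
3. Wash and stain with glucose and calcium present. Use a time course to choose a fixed acquisition time after any calcium overshoot settles.
4. Track cell loss as percent hemolysis = 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

The supporting evidence is limited to microscopy, and other groups' findings vary, so validate this on your cytometer first. Read intermittently shaken, chilled blood at 24, 48 and 72 hours, and divide by its fresh value. If drift rivals the expected training effect, measure near the camps.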